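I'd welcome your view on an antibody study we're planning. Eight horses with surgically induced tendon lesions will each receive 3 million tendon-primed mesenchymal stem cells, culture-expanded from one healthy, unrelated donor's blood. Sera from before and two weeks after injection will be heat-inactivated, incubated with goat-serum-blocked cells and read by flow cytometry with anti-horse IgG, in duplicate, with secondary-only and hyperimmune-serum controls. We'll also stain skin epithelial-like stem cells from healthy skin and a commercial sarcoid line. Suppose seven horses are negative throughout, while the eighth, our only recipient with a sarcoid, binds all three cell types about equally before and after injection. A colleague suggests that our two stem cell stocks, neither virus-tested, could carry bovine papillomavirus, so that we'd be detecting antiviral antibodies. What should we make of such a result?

Let's draw the timeline first. Our eighth horse binds the cells before it has received any, and the signal doesn't rise afterwards. Whatever the antibody recognises, our injection didn't induce it.

Now let's follow the virus idea. Bovine papillomavirus DNA can occur in the blood and normal skin of horses, so an untested stock isn't guaranteed clean. But to explain this pattern, we'd need two stocks from different healthy tissues both to carry the virus, retain it through expansion and display about as much accessible antigen as a sarcoid line. Equine infection is largely nonproductive, with little capsid made, and the early proteins are mainly intracellular, out of reach on intact cells. Even horses with sarcoids generally mount weak antiviral antibody responses. Trace viral DNA would fall far short of what we need, so this explanation is unlikely. PCR of the stocks is reasonable housekeeping, but our reading doesn't wait on it.

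What else would give us equal binding across three cell types? A shared surface target would do it more simply. It could be a common equine antigen, recognised after pregnancy, transfusion or perhaps the tumour itself, or bovine protein adsorbed from the medium if we culture in fetal calf serum. Our secondary-only control can't separate these, but they change only the identity of the target, and leave the timing untouched. Nor can we credit the sarcoid on the strength of one horse.

So, provided the hyperimmune control works, we'd report no detectable treatment-induced IgG against the donor cells at two weeks in any of the eight horses. One had pre-existing, apparently cross-reactive antibodies of unknown specificity, with no evident boost. We'd describe its sarcoid as an interesting association, and we'd have no good reason to call those antibodies antiviral.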